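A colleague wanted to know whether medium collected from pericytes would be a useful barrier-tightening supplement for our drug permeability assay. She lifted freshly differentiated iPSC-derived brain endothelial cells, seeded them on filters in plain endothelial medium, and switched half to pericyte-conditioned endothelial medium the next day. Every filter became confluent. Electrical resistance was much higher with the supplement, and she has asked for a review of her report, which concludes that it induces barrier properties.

The control needs repeating first. Replating stresses these cells even when they have never been frozen, and without ROCK inhibitor a confluent sheet can lose about half its resistance. Conditioned medium can restore that loss, which resembles induction.

Seed with 10 µM Y-27632, remove it at 24 hours, and then apply the supplement. Evidence across lines is thin, so run both original groups alongside. If the supplement helps only cells plated without inhibitor, bringing them near the inhibitor-treated control, report rescue of plating stress. Claim enhancement only for a gain above that stronger control.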